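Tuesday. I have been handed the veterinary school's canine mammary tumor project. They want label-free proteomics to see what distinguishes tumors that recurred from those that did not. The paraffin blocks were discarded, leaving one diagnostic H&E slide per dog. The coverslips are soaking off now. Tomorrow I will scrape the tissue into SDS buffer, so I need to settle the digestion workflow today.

These scrapings will contain eosin. That is probably why my habitual reduction and alkylation in the lysate could waste up to 80% of the peptides. I will therefore bind the proteins to SP3 beads in 70% acetonitrile first, washing twice with 70% ethanol and once with acetonitrile. DTT, iodoacetamide and trypsin will follow in ammonium bicarbonate, which should give roughly the yield of unstained tissue. Support comes only from human brain, so I will first measure peptide yields in both orders on expendable dog sections, stained and unstained.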